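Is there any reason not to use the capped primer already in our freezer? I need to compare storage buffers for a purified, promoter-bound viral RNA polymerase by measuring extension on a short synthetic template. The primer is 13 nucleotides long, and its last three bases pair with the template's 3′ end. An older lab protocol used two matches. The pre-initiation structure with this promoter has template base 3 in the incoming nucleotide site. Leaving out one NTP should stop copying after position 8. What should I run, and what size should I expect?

Use the primer you have. An additional match becomes a concern when it carries the primer beyond the template base held in the incoming nucleotide site, +1. Such a primer can sit badly and is probably outcompeted by the NTP for that base. In your complex, base 3 occupies +1, so a three-base overlap ends exactly where it should. There is no reason to shorten it.

Assemble the enzyme from each storage buffer with promoter RNA, keeping protein concentration and final reaction conditions equal. Add labelled primer, and run one reaction with the stalling mix and another with all four NTPs. Include a lane without enzyme and a freshly thawed reference aliquot. Quench in formamide with EDTA and separate on a denaturing gel.

The stalled length is primer length plus the last position copied, minus the overlap, so expect 13 + 8 − 3 = 18 nucleotides. Use capped markers if possible, because the cap alters migration. Faint bands about two nucleotides longer can come from misincorporation. Rank the buffers by the fraction of primer extended in the complete mix, sampled while product is still accumulating linearly.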